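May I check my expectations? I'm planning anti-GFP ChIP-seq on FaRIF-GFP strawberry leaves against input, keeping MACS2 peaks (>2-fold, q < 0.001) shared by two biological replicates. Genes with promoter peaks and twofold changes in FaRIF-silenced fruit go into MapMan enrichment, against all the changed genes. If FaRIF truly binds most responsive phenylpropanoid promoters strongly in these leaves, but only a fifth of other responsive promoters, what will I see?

MACS2 looks for local pile-ups of reads above the input background, so strongly occupied promoters give tall, reproducible peaks, while marginal sites come and go with the threshold. Could your cutoff then decide which categories come out? It could if the phenylpropanoid peaks were borderline, or if false peaks swamped the list. But you are assuming strong binding, and twofold enrichment at q < 0.001 in both replicates should remove most noise. The few stray peaks left would have little reason to favour one pathway, so they would only dilute the contrast slightly.

Your background is also right, because comparing against all changed genes asks whether binding adds anything beyond responsiveness.

So you should see phenylpropanoid metabolism over-represented among the bound, responsive genes. If, say, 80% of its responsive promoters are bound against 20% of the rest, that is roughly three- to fourfold enrichment, provided the pathway is a small share of the list. With a couple of dozen such genes it should be comfortably significant, and stay so at any sensible peak cutoff.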